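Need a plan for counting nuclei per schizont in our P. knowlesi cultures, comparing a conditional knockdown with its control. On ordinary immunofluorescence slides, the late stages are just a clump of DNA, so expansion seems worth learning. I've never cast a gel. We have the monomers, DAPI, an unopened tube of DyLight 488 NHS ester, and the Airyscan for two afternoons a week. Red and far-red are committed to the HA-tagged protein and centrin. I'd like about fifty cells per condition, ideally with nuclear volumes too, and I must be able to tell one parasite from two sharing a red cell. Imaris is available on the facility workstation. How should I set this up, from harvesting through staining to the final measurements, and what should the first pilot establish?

I'd use U-ExM, with NHS ester in BSA to outline parasites and nuclei. In plain PBS, it highlights dense organelles instead. This is a falciparum method, so check it in knowlesi.

- Synchronise, enrich schizonts on Nycodenz, and briefly block egress with ML10 to match maturity.
- Settle on poly-D-lysine coverslips, fix in 4% formaldehyde for 20 minutes, and anchor overnight in 1.4% formaldehyde/2% acrylamide at 37 °C.
- Cast on ice, polymerise for an hour at 37 °C, denature in SDS buffer at 95 °C for 90 minutes, and expand.
- Return to PBS, block and apply primaries, then secondaries, DAPI and NHS ester (10 µg/ml) together in 3% BSA/PBS for 2.5 hours. Wash, re-expand and mount on poly-lysine.
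- Take whole-cell Airyscan stacks at 0.2 to 0.3 µm spacing, excluding cells with two separate parasite outlines, vacuoles or haemozoin clusters.
- Subtract NHS from DAPI to separate crowded nuclei. Segment blinded with Imaris Surfaces, inspect for merges and splits, and divide these DNA-based volumes by each gel's expansion factor cubed.

Pilot ten control schizonts per diluent from one gel to establish fourfold expansion, distinguishable parasites, nuclear interiors intact after subtraction, agreement with manual counts and imaging time. Then spread your fifty across three independent experiments.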